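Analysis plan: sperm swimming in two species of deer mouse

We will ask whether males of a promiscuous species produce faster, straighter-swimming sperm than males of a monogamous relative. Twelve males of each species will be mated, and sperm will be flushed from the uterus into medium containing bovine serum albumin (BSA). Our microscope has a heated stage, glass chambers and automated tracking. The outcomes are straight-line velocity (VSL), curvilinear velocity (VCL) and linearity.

Before comparing species, we will establish a surface on which these sperm swim freely. In laboratory mice, roughly three quarters of fresh ejaculated sperm can stick to glass by their heads despite BSA. Whether deer mouse sperm do so needs direct testing.

Anchored cells keep beating and may be tracked as motile. If a fraction f remains attached, mean VSL is about (1 − f) times its free-swimming value, so the stickier species could appear slower. Discarding those cells could leave an atypical minority, while waiting releases only some and allows their swimming to change.

1. We will dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry them to a thin film. This recipe comes from general practice and requires validation.
2. Chambers will be assembled with coated faces inward and spacers of about 100 µm, rehydrated with medium at 37°C, and drained before loading.
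3. For each species, we will divide fresh ejaculated samples between coated and bare chambers. This is the decisive check. Epididymal sperm cannot substitute, because they may swim freely on either surface.
4. An observer will classify motile cells on video as free, intermittently attached or continuously attached. A stationary head with a beating tail will count as attachment.
5. We will accept a surface if about 10% or fewer attach and flagellar activity is preserved. Otherwise, we will inspect the film for gaps or test poly-HEMA.
6. Both species will be filmed on the accepted surface at the same short interval after mating and collection.
7. We will calculate VSL, VCL and linearity (VSL/VCL) from tracks with no attachment, then compare species using one mean per male.

Each male's attached fraction will be reported. If it differs between species, we will repeat the analysis with attached tracks included and state whether the conclusion holds.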